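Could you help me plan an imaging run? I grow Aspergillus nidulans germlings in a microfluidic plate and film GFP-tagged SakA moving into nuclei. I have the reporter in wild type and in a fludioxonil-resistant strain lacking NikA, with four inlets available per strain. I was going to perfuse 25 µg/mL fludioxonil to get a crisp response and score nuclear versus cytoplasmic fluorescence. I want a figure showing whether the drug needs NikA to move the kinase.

Spend those four inlets on different doses. A microscope, like a blot, reports kinase activity whatever caused it, and a large excess of fludioxonil can reach SakA without NikA. At 25 µg/mL, your resistant cells might show bright nuclei and persuade you to dismiss the sensor.

1. Find the concentration that slows wild-type hyphal extension by 90% in the device. Agar gives only a starting estimate of this IC90.
2. Load vehicle and 1, 10 and 100 times the IC90, with matched solvent. Use fresh cells for each dose.
3. Build the figure around the lowest doses that clearly move SakA in wild type. Show any high-dose mutant response alongside, and label the range where NikA is required.
4. Compare mutant ratios with their own vehicle control and with untreated wild type, because resting localization may differ.
5. Give nonresponding cells an osmotic shock to verify the pathway, and confirm key doses by phosphorylation and transcripts.

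Partial bypass around a hundredfold excess is plausible, but the evidence is limited and germlings may differ from older mycelium. Repeat the series if you alter age, medium or timing.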